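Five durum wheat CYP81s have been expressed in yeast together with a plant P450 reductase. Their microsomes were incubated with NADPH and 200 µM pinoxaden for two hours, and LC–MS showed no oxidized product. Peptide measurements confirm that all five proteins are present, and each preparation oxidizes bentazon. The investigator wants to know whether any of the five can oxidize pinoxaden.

Begin with what produces a peak. Ignoring product losses,

product = enzyme amount × average turnover under the assay conditions × time.

A blank trace means only that product fell below the detection limit. Peptide measurements address the first factor, although they count inactive protein too. Bentazon establishes turnover for bentazon alone. Neither shows that this assay can reveal pinoxaden oxidation, which requires a positive control on pinoxaden itself.

The last two factors depend on format. Microsomes expose the enzyme directly to substrate, but briefly. Living cells supply NADPH for many hours, but the substrate must enter them. Either format can therefore fail. Nicosulfuron oxidation can be invisible in cells, so its testing starts with microsomes plus NADPH. Pinoxaden and clodinafop oxidation can instead be invisible in microsomes. Uptake and exposure time are plausible, unproven explanations.

It follows that these five enzymes need the other format before being called inactive. Feed pinoxaden to induced cultures and empty-vector yeast for 24 hours, then compare supernatants by LC–MS. Even a little oxidized product above background shows turnover, though it gives no specific activity.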